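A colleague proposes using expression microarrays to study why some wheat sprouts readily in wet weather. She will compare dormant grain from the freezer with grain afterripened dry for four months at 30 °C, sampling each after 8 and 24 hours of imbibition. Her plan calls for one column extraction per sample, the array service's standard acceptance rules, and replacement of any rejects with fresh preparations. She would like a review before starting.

The replacement rule needs revising, because it assumes that poor scores will be scattered accidents. In at least one red rice, they follow the treatment. Seeds afterripened dry for 16 weeks at 30 °C and then imbibed have an RNA Integrity Number (RIN) of roughly 6–7, while their dormant counterparts reach 8–9. The afterripened seeds germinate in full. Whether this wheat does the same is an open question, but if so, she could exhaust her grain repeating preparations that never pass.

She should begin by asking the service to accept RINs close to 6 and which labelling chemistry it recommends for them. Next, she should extract a few samples from both lots together at both time points, retaining some powder and confirming germination on spare grain. She should not assume that the later samples will score better.

If the lots score alike, her original rules can stand. If the afterripened lot is lower, she should try a different extraction, made for starch-rich seeds, on the retained powder from both. Getting the same number repeatedly from the same column would not rule out damage during extraction. Recovery would justify moving all samples to the new method under the normal cutoff.

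If afterripened values hold at 6–7 and dormant values remain high, she should keep both groups, use equal RNA inputs and one labelling protocol, and balance the groups across slides. Her paper should state that RIN is confounded with dormancy status.

Red rice RNA of this quality can serve for sequencing, but performance on wheat arrays needs its own check. A few initial hybridisations would let her compare detected transcripts, strongest signals and clustering. For decisive genes, probes or qPCR assays at different positions can substitute for read coverage.

I recommend approving the pilot now and ordering the full set of arrays after those first hybridisations.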